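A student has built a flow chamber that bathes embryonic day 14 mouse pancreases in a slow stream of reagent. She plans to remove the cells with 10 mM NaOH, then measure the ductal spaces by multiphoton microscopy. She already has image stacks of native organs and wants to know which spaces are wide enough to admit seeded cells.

Question 1. Will slow flow and dilute alkali be enough to preserve the spaces?

Probably not. Immature matrix appears to need its cells to hold it up, so even mild extraction can leave it compacted, with broken basement membranes.

Question 2. How should she prepare the organs?

The decisive step is crosslinking before any cells are lysed. She should give fresh organs 5 minutes in newly prepared 5 mM EDC hydrochloride in 0.1 M MES, pH 4.7, at room temperature. Next come 30 minutes in acetone, replaced midway, the NaOH until transparency at roughly 8 minutes, and 30 minutes with about 500 U of DNase I at 37°C. Each stage needs agitation and an ultrapure water rinse. Scaffolds then spend three days in PBS with penicillin and streptomycin, and 4 hours in medium.

Question 3. How can she tell whether it worked?

The evidence is only qualitative, so she should image native, crosslinked and uncrosslinked samples in her own chamber. Success means open ducts, unbroken laminin and collagen IV, and no residual nuclei, cytoplasm or E-cadherin.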